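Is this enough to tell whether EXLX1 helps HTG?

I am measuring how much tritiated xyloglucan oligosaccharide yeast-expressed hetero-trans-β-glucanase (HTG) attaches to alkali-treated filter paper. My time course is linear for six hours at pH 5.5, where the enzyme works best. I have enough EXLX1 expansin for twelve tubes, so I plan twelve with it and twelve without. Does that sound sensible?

Spread those tubes over pH 4.5, 5.5, 6.0 and 6.8, with three expansin tubes and three buffer controls at each. Enhancement can vanish where the enzyme works best, so your design risks a convincing but misleading negative. EXLX1 tends to help HTG most at 4.5, moderately at 6–6.8 and negligibly at 5.5. Support for that pattern is slim, so keep all four values. Confirm the actual pH and linearity at each, then compare blank-corrected rates within each pH, as both a difference and a ratio.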